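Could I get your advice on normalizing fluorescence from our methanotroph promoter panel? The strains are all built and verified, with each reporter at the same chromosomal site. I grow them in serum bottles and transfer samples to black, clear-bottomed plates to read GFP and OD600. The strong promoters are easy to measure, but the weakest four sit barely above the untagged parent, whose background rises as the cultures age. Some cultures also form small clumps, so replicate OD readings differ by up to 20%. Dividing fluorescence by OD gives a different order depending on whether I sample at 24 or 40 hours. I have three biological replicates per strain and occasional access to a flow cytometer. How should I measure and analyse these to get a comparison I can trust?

I'd compare the strains in exponential growth and use the cytometer to settle the weakest four. At 24 and 40 hours, your bottles probably differ in growth phase and methane or oxygen supply, so the ranking may really change.

Inoculate from exponential precultures at OD600 about 0.03, with identical liquid volumes, headspace and shaking. Sample four or five times between roughly 0.1 and 0.5, refreshing the gas and including the untagged parent in every run. Pipette thoroughly to disperse clumps, resuspend in PBS, and allow a consistent 30 to 60 minutes in air for GFP maturation. Read triplicate wells at fixed gain.

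Subtract blanks, then subtract the parent's fluorescence at matching OD. Plot corrected fluorescence against OD and use the slope as your expression measure, reporting growth rates alongside. If clumps persist, normalize to total protein instead.

For cytometry, strain the samples, gate on singlets, collect at least 20,000 events and compare medians with the parent's. Include a few stronger strains to link the two methods.

Three biological replicates are reasonable if grown on separate days. Average technical wells first, express results relative to one reference promoter, and report confidence intervals, grouping promoters you can't distinguish. Any that still match the parent are below detection, and RT-qPCR for gfp is the fallback if their order matters.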